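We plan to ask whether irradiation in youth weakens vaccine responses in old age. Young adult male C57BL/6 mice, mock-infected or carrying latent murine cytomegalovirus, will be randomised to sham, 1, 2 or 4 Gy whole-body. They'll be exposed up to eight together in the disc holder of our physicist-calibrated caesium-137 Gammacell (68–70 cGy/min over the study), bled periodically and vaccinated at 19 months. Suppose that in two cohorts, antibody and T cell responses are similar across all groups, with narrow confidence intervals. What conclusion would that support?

A flat dose response is informative only if the animals received substantially different doses, so delivery is the first consideration. Caesium-137 decays by about 2.3% a year, consistent with the small stated range of calibrated rates. Exposures last roughly 1.5 to 6 minutes, making source transit a minor contribution. Position in the holder and shielding by neighbouring mice might alter individual doses by roughly 5–15%. Even a 20% shortfall would leave the top group at 3.2 Gy, enough for substantial acute lymphocyte depletion. Producing a false null would require a severalfold error, which is implausible in a calibrated instrument.

A second possibility is that ageing leaves so little response that further damage cannot be seen. Mice at 19 months respond less well than young adults, but generally still mount measurable responses. With sham responses above assay background, narrow intervals would exclude a substantial further loss.

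Selective death of the most affected mice could also hide harm. These doses are well below the acutely lethal range for C57BL/6 mice, however, and late losses would have to be heavy and uneven enough to be obvious in the survival records.

The result would support the conclusion that a single whole-body exposure of up to 4 Gy in young adulthood causes no meaningful additional impairment of the measured vaccine responses at 19 months in male C57BL/6 mice, with or without latent cytomegalovirus. Recovery of the lymphoid system during the intervening months is the likeliest explanation. The conclusion would not extend to higher doses or exposure late in life.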